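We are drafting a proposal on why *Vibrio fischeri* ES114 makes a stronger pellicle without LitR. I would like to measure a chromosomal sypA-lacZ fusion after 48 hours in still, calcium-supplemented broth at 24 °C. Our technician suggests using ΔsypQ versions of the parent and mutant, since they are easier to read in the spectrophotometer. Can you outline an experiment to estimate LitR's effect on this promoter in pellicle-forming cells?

Your estimate needs to include strains that still have sypQ. In still ES114 cultures with calcium, deleting litR gives roughly double the sypA reporter activity in a ΔsypQ background, but barely any increase in an intact background. This recurs in rebuilt strains. The technician's pair alone would therefore mislead you about what the intact strains show.

First, put the same fusion in wild type, ΔlitR, ΔsypQ and ΔlitR ΔsypQ. Grow independent cultures of all four together under your pellicle conditions. Do not switch to shaking for convenience, as shaken ΔsypQ cultures show no clear rise.

Second, sample films and clumps along with the broth. Strains without sypQ can still make a film, so this applies to every tube.

Third, calculate two activity ratios for each biological replicate:

R(intact) = ΔlitR / wild type

R(deleted) = ΔlitR ΔsypQ / ΔsypQ

Close agreement with this sampling would justify keeping the deletion for your promoter and conditions. Expect disagreement, however, and report both ratios without choosing between them yet. Two explanations remain untested. The double loss may stimulate transcription, or highly active cells in the sticky mutant may escape collection or lysis, concealing repression.

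Fourth, try to resolve the difference using entire cultures, and budget for this as exploratory work. Collect the broth, pellicle and wall growth from all four strains, checking that nothing remains attached. Disrupt the material mechanically, for example by chilled bead beating, and confirm lysis microscopically. Measure β-galactosidase activity and total protein in each lysate, keeping both assays in their linear ranges, and divide activity by protein.

Finally, recompute the ratios. If they converge from either side, the routine assay was probably at fault, and you should quote the whole-culture value. If they stay apart with recovery, lysis and normalisation verified, quote R(intact) for your pellicle-forming cells.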